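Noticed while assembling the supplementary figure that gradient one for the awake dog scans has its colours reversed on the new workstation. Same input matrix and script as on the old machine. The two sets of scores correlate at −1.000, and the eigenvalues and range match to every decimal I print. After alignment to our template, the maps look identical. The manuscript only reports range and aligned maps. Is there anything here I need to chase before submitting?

No, there's nothing to chase. The sign of an eigenvector is arbitrary, and different linear algebra libraries or builds can return either one from the same matrix. A correlation of −1.000 with matching eigenvalues and range is exactly what that looks like. Range is unaffected by the flip and alignment removes it, so both of your reported results stand.

Use the aligned scores for the supplementary figure, or multiply the unaligned ones by −1 so the colours match the main text, and go ahead and submit.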